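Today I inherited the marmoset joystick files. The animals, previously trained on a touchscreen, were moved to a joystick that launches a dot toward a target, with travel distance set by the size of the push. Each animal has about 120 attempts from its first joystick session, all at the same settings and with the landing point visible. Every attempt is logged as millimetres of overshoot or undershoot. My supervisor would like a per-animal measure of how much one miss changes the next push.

My first thought is to regress change in error on current error across the session. But a marmoset new to this joystick must work out how far a push sends the dot. A long run of large overshoots would control the slope, and the low rate I got would largely describe acquisition. A constant-rate state-space model would be driven by those same trials.

So I need each animal's settled stretch. Starting with its final ten attempts, I'll compute a bisquare robust mean error and its 95% interval width, which is twice the standard error times t(0.975, n−1). I'll repeat with eleven attempts, then twelve, up to the whole session. The narrowest interval defines the stretch.

Only there will I robustly regress e[t+1] − e[t] on e[t], with an intercept. I'll report the negated slope, its interval and the attempts included, alongside shuffled-order values, because uncorrected noise also scores about one.

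Support for this selection is mostly simulated, and some animals may never settle. I'll distrust very short stretches, inspect each for flatness near zero, and try starting it later.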